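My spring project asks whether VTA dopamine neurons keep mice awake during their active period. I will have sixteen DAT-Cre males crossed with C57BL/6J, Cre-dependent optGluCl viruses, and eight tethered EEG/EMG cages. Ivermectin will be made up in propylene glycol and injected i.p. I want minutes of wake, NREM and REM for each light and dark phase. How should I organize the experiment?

My first thought is to put the channel in everyone and compare a generous dose with vehicle. But at 10 mg/kg, ivermectin keeps these mice awake and reduces NREM and REM sleep even when they have no functional channel. I am looking for less waking, so the drug could hide the very role I want to measure.

The dose should be 5 mg/kg. With both subunits present, that dose at lights-on reduces dark-phase waking on days two to four by silencing the neurons. Halving it again for safety would defeat the purpose, since 2.5 mg/kg does not detectably change sleep even with the complete channel.

I also need animals that show me the drug alone. Eight will get α and β, and eight will get β only, with four of each per recording batch. I will screen the dose in β-only mice, switching on EEG/EMG 24 hours before injection.

For the main comparison, everyone gets vehicle first and ivermectin second, in equal volumes at lights-on, with four days recorded after each. It is tempting to free the control cages early, because I expect no detectable change in their first 48 hours. That would leave nights three and four without a control, so they stay connected.

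At analysis I will open the control files first. Less waking there would mean the drug could explain some or all of my phenotype. More waking could be masking part of it. If nothing moves, I still need their confidence intervals to exclude a change as big as mine.

Then I will compute ivermectin minus vehicle for every mouse, subtract the β-only mean from the two-subunit mean, and test the group × treatment interaction. I am putting both virus groups on the surgery calendar today.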